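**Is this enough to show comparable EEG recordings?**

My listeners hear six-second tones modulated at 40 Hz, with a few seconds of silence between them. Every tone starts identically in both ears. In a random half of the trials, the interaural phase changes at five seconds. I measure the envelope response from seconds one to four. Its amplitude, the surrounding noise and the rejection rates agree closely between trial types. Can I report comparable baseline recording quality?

**Best answer**

A quick comparison of 40 Hz amplitudes can mistake extra brain activity for better recording quality when interaural phase switches periodically during the measured window. With regular switches at envelope minima, one harmonic of the switching response falls on the modulation frequency and may raise its amplitude. Such experiments are safer with modulation near 80 Hz, where little harmonic energy remains.

Your window, however, closes a full second before the only change. Both trial types contain exactly the same sound up to then, so there is no switching response in the samples you analyze. The brief suppression that can follow a single change also comes too late to matter.

So yes, your ordinary check is appropriate. Average the complex spectra of the three-second windows for each listener and trial type, and take the magnitude at 40 Hz. Report the paired difference with its confidence interval, together with the noise levels and rejection rates. You can keep your modulation rate and use both sets of trials.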